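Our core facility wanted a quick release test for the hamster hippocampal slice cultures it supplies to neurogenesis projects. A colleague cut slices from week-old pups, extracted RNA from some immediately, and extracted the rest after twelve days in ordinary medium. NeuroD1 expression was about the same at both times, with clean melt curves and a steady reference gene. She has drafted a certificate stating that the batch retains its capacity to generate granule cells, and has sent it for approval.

The certificate should wait. NeuroD1 identifies differentiating progenitors in the animal, but in cultured mouse slices its total mRNA can barely move while roughly nine tenths of granule cell production disappears. This test could therefore pass a batch that has nearly stopped making neurons.

She should rerun the stored RNA for DCX, adding Hes5 if enough remains. With ΔCt defined as target Ct minus reference Ct, the percentage remaining is 100 × 2^−(ΔCt − mean day 0 ΔCt). For the next batch, she should keep the fresh baseline and harvest pools of four to six slices near days 1, 3, 7 and 15. In untreated mouse cultures, expect about half by day 3 and about a quarter later, with an even greater loss of new neurons.

That guidance is thinly supported and may not transfer to hamsters. To check it, she can pulse sister slices with BrdU for 48 hours from day 0 or day 7, wait 14 days, and count BrdU/Prox1 cells per dentate area. A transcript that stays flat as counts drop cannot serve as a release test.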